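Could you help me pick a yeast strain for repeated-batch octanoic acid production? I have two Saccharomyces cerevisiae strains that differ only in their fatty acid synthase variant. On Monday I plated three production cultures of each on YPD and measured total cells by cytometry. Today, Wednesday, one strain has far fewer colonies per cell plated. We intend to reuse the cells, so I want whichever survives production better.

Keep those plates, because Wednesday's count mixes survival with recovery speed. Product-stressed cells can keep forming colonies for about five days, and similar strains can have different delays. Your apparent loser could be much more viable.

Protect the plates from drying and mark new colonies daily for at least five days, continuing until both strains go two consecutive days without additions. That timing rests on limited bacterial evidence, so let your yeast set the endpoint. Then choose by final colonies per cell plated, and record time to plateau separately.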